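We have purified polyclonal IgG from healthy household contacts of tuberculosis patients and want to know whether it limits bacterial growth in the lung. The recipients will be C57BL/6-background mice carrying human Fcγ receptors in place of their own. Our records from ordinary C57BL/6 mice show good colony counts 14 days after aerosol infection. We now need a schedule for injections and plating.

Protection equals control log10 count minus treated log10 count. Plating has a detection limit, so:

Largest measurable protection = log10(control count/detection limit).

Untreated humanized mice can carry fewer bacteria than wild-type mice at two weeks, shrinking this range, and catch up by about four. That favors waiting. Anti-human antibodies rise after four to five weeks of dosing, which favors finishing before then. Therefore, harvest around day 21, injecting on days −1 and 10 to maintain exposure. The evidence comes from one laboratory, so check your own untreated burdens.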